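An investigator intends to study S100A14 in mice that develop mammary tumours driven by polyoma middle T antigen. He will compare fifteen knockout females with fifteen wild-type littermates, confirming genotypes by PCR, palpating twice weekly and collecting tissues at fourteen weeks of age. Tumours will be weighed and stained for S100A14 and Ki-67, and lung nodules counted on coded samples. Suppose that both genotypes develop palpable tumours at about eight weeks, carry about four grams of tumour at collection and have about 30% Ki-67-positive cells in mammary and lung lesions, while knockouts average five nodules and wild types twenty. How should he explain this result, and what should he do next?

Counting lung nodules is most straightforward in transplantation experiments, where matched tumours grow for a known time in identical hosts. It measures metastatic ability only if the sources shed cells for similar periods, from similar masses, and deposits grow to visibility at similar rates. Spontaneous tumours in two genotypes need not have these properties, so each needs checking.

The first concern is that S100A14 might simply speed growth, giving wild types more tumour to shed from and pushing more deposits above the counting threshold. To produce a fourfold difference, that advantage would have to be substantial and should leave some trace. Yet onset is about eight weeks in both groups, burden is four grams in both, and Ki-67 is 30% even in the lung lesions themselves. Ki-67 does not measure cell death or reveal dormant single cells, but failure to survive or begin growing in the lung is itself a metastatic defect. Faster general proliferation is therefore an unlikely explanation.

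The property this material does lack is an identical host. The knockout removes S100A14 from normal tissues as well as tumour cells. Its mainly epithelial expression favours an action in the tumour, although a contribution from lung epithelium remains possible. This limits where the effect can be placed without undermining the difference.

He should conclude that S100A14 promotes lung metastasis in this model, with its loss reducing nodules by about 75% without detectably changing primary growth or proliferation. The next experiment is reciprocal orthotopic transplantation of knockout and wild-type tumour cells into compatible hosts of both genotypes, comparing lungs at matched tumour burden and including knockout cells with S100A14 restored. The defect will most likely follow the tumour cells. Circulating tumour cell counts and tail-vein injection of equal cell numbers can then separate escape from the primary tumour from lung colonisation.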